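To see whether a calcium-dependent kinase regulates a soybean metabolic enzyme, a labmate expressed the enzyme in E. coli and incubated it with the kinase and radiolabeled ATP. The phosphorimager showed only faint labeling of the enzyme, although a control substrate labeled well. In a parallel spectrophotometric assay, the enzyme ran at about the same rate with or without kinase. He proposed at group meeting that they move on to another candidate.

That decision is premature. Radiolabel reveals only phosphate added during the reaction. Any site filled earlier by a bacterial Ser/Thr kinase is both invisible and unavailable, so a good substrate could label faintly and already be active. Support for this possibility is sparse, but intact mass spectrometry would show whether his batch is modified.

Unless it proves unmodified, he should reserve some enzyme and treat the rest with or without lambda phosphatase for two hours at 30°C in phosphatase buffer containing 1 mM MnCl₂. A phosphoprotein stain will show when a higher dose removes nothing more. After repurifying, he should repeat the labeling on untreated, mock and stripped enzyme, include kinase-dead controls, and divide each band's counts by its protein amount. Matching reactions with unlabeled ATP will supply equal amounts of enzyme for rate measurements.

Better labeling after stripping would point to previously occupied sites. A rate that drops with phosphatase and rebounds with kinase would suggest activation, with the rebound arguing against handling damage. An unchanged rate after verified stripping would make phosphate dispensable in this assay.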